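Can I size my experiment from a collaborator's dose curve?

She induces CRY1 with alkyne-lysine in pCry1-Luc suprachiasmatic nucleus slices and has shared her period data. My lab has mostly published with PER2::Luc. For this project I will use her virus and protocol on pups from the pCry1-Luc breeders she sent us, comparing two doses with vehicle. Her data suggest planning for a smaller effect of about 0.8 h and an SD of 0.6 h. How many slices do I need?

Yes, use her values in an ordinary power calculation.

Borrowing a CRY1 dose curve becomes risky when the source and destination mice have different clock proteins. In PER2::Luc animals, a binding partner of CRY1 is fused to luciferase, and their slices may lengthen only about half as much at high doses as slices with native PER2. Had you been using your lab's usual line, her numbers could have left you underpowered.

Your pups come from her pCry1-Luc breeders, though, so her curve already describes the line you will record. There is no reporter adjustment to make.

For two comparisons with vehicle at 80% power, each group needs about 19 × (SD/effect)² + 1 slices. With your inputs, that is 19 × (0.6/0.8)² + 1, which rounds up to 12, or 36 usable slices altogether. Add spares according to how often her slices fail or become too damped to fit, keep her doses, and compare each group's change in period with the change under vehicle.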